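What if a treatment depletes the reference used to judge it? On Western blots, phosphorylated AKT is routinely divided by total AKT. Yet long exposure to certain inhibitors can lower the total, for unknown reasons, inflating the ratio and getting good batches rejected. Any acceptance test with a responsive reference can fail a treatment that worked.

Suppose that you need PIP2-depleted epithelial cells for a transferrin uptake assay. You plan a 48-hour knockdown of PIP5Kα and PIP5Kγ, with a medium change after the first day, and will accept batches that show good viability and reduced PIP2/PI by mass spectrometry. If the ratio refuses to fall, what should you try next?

PI corresponds to total AKT: this knockdown can lower it in viable cells. You could therefore discard depleted cultures as having compensated. Unlike the blot, which can fall back on actin, this assay may have no sufficiently precise substitute.

1. Compare PI over its internal standard in identically seeded cultures, with cell counts.
2. If PI shifts, express PIP2 against its standard and independent input. If scatter swamps the change, record depletion as undetermined.
3. Switch to about 30 minutes with a pan-PIP5K inhibitor. Titrate in cells, expecting micromolar doses, and confirm with a second compound.
4. Accept batches by PIP2/PI only at doses where PI is demonstrably stable.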